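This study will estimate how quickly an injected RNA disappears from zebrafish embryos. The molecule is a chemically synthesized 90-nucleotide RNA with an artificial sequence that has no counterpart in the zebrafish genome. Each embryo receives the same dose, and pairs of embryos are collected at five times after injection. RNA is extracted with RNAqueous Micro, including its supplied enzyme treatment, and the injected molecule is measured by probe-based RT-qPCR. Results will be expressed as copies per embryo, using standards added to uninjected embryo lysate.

Residual genomic DNA inflates an RNA measurement when it contains the sequence being amplified. For endogenous transcripts at this input, we would favour RNeasy Plus Micro and its gDNA Eliminator column, since the RNAqueous digest can leave DNA behind. We would also look for traces by qPCR of a multicopy repeat without reverse transcription.

Here the target is absent from the genome, and chemical synthesis involves no DNA template that could have been injected with it. Nor does the calculation use an endogenous reference gene or total nucleic acid mass. Leftover embryo DNA therefore cannot contribute target copies, and we will keep the existing extraction without an additional digest or repeat assay.

Standards will pass through the same extraction and reverse transcription as the samples. Each plate will include uninjected embryos and no-template controls. We will average technical replicates, convert Cq to copies using the standard curve, and divide by two. We will then regress log copies per embryo on time. If the decline is linear on the natural log scale, we will report the half-life as ln(2) divided by the magnitude of the slope, with its confidence interval.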